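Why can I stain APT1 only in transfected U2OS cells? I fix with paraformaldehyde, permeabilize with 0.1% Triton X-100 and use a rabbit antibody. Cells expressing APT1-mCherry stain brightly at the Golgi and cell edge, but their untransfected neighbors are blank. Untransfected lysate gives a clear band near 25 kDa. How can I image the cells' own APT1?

An epitope that is exposed on a blot can stay masked in fixed cells, leaving only overexpressed protein detectable. Swap Triton for denaturing retrieval: soak fixed, quenched coverslips in 5% SDS, 10 mM Tris base and 1 mM EDTA (pH 9.0) for 30 minutes, then heat at 95°C for 5 minutes. Cool, wash thoroughly, block and stain. Expect mostly mitochondria, since the mCherry tag probably causes your present pattern. Success varies among labs, so run both treatments alongside knockdown cells and trust only staining that disappears with depletion.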